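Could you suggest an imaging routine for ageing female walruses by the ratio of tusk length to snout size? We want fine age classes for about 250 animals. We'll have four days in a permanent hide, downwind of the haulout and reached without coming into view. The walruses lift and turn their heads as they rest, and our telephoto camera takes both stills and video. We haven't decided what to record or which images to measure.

Disturbance is the usual concern at a haulout, but a concealed, downwind approach takes care of that. I would think harder about measuring something that swivels relative to the camera. A long object shows its full extent only when it lies square across the view. At every other angle it looks shorter, and a small departure looks perfectly normal until you see the moments before and after it.

With each movement of the head, then, a tusk can lose apparent length, and its owner can lose years. Collecting one attractive portrait apiece would tend to put older females into the middle classes, where you might mistake them for strong recruitment.

So record video, because a still that looks right is often foreshortened anyway. Select animals at random across the whole herd from a reference frame, with about 40 seconds of footage on either side. Step through each animal's footage even if the first view seems fine, and take the frame in which the tusk is closest to perpendicular to your line of sight. Divide by snout width for frontal views or snout depth for side views, using the thresholds for that view. On a subsample, also score the first acceptable frame, and report how often and in which direction each class changes. Pool classes that prove unstable. Wherever you end up with only one image, use 0–2, 3–5 and 6+ years, and note that those ages are likely to run low.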